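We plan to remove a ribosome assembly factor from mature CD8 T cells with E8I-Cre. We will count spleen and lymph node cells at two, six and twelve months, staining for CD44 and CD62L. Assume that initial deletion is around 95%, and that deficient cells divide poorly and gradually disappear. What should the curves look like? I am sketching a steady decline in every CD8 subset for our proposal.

Your sketch follows the affected majority, but there is also an unaffected minority, in a tissue that replenishes itself. As impaired cells vanish, healthy ones get their space and growth signals. The total is then the sum of a falling curve and a rising one.

Here the rising curve would start from the 5% that keep the factor. T cells dividing to fill a deficit tend to become CD44-high, so I would expect naïve numbers to fall while CD44-high numbers might hold or climb. That would understate mutant loss, and could suggest that memory cells don't need the factor. I can't give you a date for it, and with the CD4 pool intact, the drive to expand may be weaker.

The precedent is CD4-Cre, where naïve loss with preserved CD44-high cells should first raise the suspicion of refilling by undeleted cells. There it can involve both lineages, even in young mice at normal frequencies, so both need checking. For your driver, test the prediction by sorting naïve, CD62L−CD44+ and CD62L+CD44+ CD8 cells at each age. Run PCR for floxed and deleted alleles, quantify mixtures by qPCR, and subtract gene-retaining cells from your mutant counts. If they account for the CD44-high pool, describe it as replacement of failing mutants, with no implication that mutants turn into memory cells.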